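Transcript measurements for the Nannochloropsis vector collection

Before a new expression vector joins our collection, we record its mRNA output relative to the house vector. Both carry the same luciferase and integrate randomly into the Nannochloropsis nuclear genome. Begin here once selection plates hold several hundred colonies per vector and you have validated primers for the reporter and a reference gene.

1. Screen equal numbers of random clones for luciferase before preparing RNA, starting with about 160 per vector. In Chlamydomonas, expressers range from under 5% to about 80% and are often outnumbered. Their diluted transcripts can leave RT-qPCR blind to differences that luciferase reveals.
2. Subtract parental signal, divide by chlorophyll fluorescence and count the positives, since their frequency determines whether enrichment is needed.
3. If few express, choose five top clones per vector to lift the transcript above background. Extend all screens equally if you lack five, so that selection stays comparable.
4. Regrow and retest each clone, because expression can be unstable. Pool equal cell numbers for DNase-treated RNA, and replicate by transforming again.
5. Subtract reference Cq from reporter Cq, then subtract the house vector's corresponding value to obtain ΔΔCq. Record 2^(−ΔΔCq) as a top-expresser ratio. Log the fraction expressing and unselected pool activity separately to describe the population.
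6. Verify that mRNA follows activity and clears parental and no-reverse-transcriptase controls. Evidence is limited and mixed even in Chlamydomonas, and this alga may behave differently.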